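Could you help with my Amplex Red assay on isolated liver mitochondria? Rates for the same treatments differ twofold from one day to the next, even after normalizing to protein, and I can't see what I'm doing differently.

The likeliest variable is the mitochondrial preparation, since protein counts damaged mitochondria and contaminants too. Standardize the animals' feeding, time of sacrifice and homogenization, and assay within three hours. Check respiratory control, aiming above 4 on glutamate and malate, and correct protein readings for any BSA.

Liver also has a particular trap: carboxylesterase converts Amplex Red to resorufin without peroxide. A substantial rate without HRP reveals this, and 100 µM fresh PMSF blocks it.

To separate preparation from reagents, run a fresh peroxide standard curve daily in prewarmed assay buffer at fixed gain. If its slope shifts, replace the HRP and use single-use dye aliquots kept dark. If it holds, suspect the preparation, normalize to citrate synthase, and express treatments relative to that day's control.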